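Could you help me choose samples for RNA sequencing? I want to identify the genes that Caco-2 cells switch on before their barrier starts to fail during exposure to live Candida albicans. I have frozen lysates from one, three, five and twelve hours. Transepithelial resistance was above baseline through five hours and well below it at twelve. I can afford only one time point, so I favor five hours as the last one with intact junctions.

Your "intact" label rests on resistance measured with live yeast present. They inflate it nonspecifically for about six hours, so your five-hour transcripts could come from cells whose junctions are already opening.

Before sequencing, rerun the time course with apical Lucifer Yellow at 1 mg/mL. Measure basal fluorescence initially and hourly through at least hour seven. Divide each treated increase by the yeast-free increase, and find when that ratio reliably exceeds one. Because detectable leakage lags behind damage, choose a lysate well before then, at a time when membrane ZO-1 and occludin remain undiminished.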